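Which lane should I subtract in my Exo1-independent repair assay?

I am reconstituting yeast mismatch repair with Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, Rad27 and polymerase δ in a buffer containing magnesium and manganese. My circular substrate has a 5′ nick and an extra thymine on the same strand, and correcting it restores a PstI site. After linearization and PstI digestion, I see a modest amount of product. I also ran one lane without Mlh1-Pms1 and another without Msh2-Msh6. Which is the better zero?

Use neither. Run a new tube that omits polymerase δ and keeps everything else, including Msh2-Msh6.

PstI efficiently nicks the insertion-free strand of your uncorrected site. An Mlh1-Pms1 incision on the opposite strand, within roughly five nucleotides, then usually gives the same bands as repair. Removing the endonuclease or its recruiter hides this contribution, which matters most when yields are low.

Score each lane as 100 × fragments / (fragments + full-length linear DNA). Report the complete value, the no-polymerase value and their difference, which approximates synthesis-dependent repair. To verify the explanation, check that PstI alone nicks supercoiled substrate and that endonuclease-dead Mlh1-Pms1 eliminates the no-polymerase bands.

Your lane without Msh2-Msh6 has a second problem. The yeast complex can suppress polymerase δ strand displacement by binding PCNA, so omitting it can exaggerate background. With plenty of Rad27, that lane may even exceed the complete reaction. Test mispair dependence with Msh2-Msh6(F337A), which retains suppression but is defective in mispair binding. Any repair that requires recognition should disappear.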